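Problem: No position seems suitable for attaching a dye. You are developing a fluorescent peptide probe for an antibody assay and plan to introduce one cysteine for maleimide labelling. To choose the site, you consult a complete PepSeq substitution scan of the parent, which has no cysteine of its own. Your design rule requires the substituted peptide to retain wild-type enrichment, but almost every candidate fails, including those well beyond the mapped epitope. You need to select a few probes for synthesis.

Likely cause: A lone cysteine generally lowers PepSeq enrichment wherever it is introduced, despite the expectation that dimers would bind more avidly. Your rule mistakes this general penalty for a defect of each site.

Remedy: Calculate cysteine-variant Z divided by wild-type Z at every flanking position, and use the median ratio as your reference. A site near that median shows no sign of a special problem.

Then inspect the other 18 substitutions at each candidate site. Expect sizeable shifts both ways, without a consistent amino acid trend, and do not chase the single highest score. Exclude positions where most replacements abolish binding. With a strong parent, mean Z below 5 for at least 12 of all 19 is a useful threshold. Choose two or three sites outside the trimmed epitope where most replacements remain clearly enriched.

Verification: Measure the affinity of the labelled probes directly. Evidence for the penalty is limited, disulfide formation is only a possible explanation, and the scan cannot show how a cysteine will behave once it carries a dye.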